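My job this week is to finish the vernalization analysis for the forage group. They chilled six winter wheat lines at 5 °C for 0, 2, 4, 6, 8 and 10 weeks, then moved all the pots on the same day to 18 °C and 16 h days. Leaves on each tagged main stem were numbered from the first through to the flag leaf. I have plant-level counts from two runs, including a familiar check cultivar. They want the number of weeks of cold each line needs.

The standard approach is to plot final leaf number against chilling time, and its weakness is that some grasses respond to cold without losing leaves. In timothy, counts can stay flat while heading comes weeks sooner, and shoots that never flower may also have few leaves. For that crop I would need heading records and tiller types at a stated daylength.

These plants are winter wheat, though, and each was counted through to its flag leaf. A wheat main stem keeps initiating leaves until its apex turns reproductive, so the total reflects when that happened. Leaf number is the established measure here, and I can use the data as they are.

First, I'll check the sheet for entry errors and for notes of damaged main stems, documenting any exclusions.

Second, I'll calculate the mean final leaf number and its standard error for each line at each duration, keeping the runs separate to begin with.

Third, I'll plot those means against weeks of cold. I expect a decline followed by a plateau, and I'll make sure that the check cultivar behaves as it normally does.

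Fourth, I'll express the size of each response as the unchilled mean minus the plateau mean.

Fifth, I'll take saturation as the shortest treatment beyond which more cold gives no further reduction, allowing for plant-to-plant scatter. The treatments are two weeks apart, so I won't claim finer resolution. If a line is still falling between eight and ten weeks, I'll say that saturation was not demonstrated within the range tested.

Sixth, I'll compare the two runs, combine them if they agree, and show both if they don't.

The group will get a table of leaf reductions and saturation times, with the chilling temperature, growing temperature and 16 h photoperiod stated. The existing counts are enough to answer their question.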